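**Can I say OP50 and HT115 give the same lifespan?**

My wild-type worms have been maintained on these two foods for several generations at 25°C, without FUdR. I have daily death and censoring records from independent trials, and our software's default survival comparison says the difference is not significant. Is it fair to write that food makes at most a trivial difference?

Not yet. That default is probably logrank, whose p-value cannot bound a lifespan difference. Under your conditions, food mostly affects young adults' deaths, and later convergence can mask a gain of a day or two.

Run the early-weighted generalized Wilcoxon test with R's survival package: `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`. Report both tests, plus the Kaplan-Meier mean difference with its confidence interval.

Because you have already seen a result, label Wilcoxon as post hoc, then prespecify it for a fresh, confirmatory trial.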